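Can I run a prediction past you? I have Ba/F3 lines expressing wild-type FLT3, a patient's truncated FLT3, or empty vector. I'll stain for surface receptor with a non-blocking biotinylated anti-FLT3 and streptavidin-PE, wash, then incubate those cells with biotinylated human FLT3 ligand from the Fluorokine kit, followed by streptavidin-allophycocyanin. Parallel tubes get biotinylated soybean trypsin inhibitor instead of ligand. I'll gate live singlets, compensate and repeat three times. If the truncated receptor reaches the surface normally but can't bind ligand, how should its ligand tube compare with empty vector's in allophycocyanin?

Let me follow what is on the cell at each step. Ordinary ligand stickiness should be small and similar in both lines, so it wouldn't separate them. But the truncated line will already be coated with biotinylated antibody and streptavidin-PE, while empty vector won't. Streptavidin has four biotin sites, and some will still be free after washing. Those can capture biotinylated ligand by its label, and spare biotins on that ligand can then bind streptavidin-allophycocyanin. Any unoccupied biotins on the antibody can bind it directly too.

Both routes scale with surface receptor and need no ligand recognition. This is real allophycocyanin on the cell, so compensation won't remove it. Your trypsin inhibitor tubes should expose the problem by also lighting up in both FLT3 lines, though different biotin loading makes subtraction unreliable. I'd stain receptor and ligand in separate tubes, or use a directly conjugated antibody.

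As planned, expect the truncated line's ligand tube to be brighter in allophycocyanin than empty vector's, even though its receptor cannot bind ligand.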